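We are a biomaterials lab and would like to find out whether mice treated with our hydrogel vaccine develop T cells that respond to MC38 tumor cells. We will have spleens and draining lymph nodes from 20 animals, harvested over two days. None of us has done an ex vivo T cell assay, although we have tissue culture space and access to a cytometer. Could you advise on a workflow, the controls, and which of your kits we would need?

I don't sell kits, but any major supplier's will do. I'd use intracellular cytokine staining, which needs a fixation/permeabilization kit, brefeldin A, red cell lysis buffer, fixable viability dye, Fc block, compensation beads and antibodies to CD45, CD3, CD4, CD8, IFN-gamma and TNF.

- Harvest 7 to 10 days after boosting, splitting every group across both days.
- Mash tissues through 70 micron strainers, lyse splenic red cells, and keep mice separate.
- Plate one million fresh cells with 100,000 to 200,000 MC38 per round-bottom well in RPMI with 10% FBS and 50 micromolar 2-mercaptoethanol. Pretreat MC38 overnight with 10 to 20 ng/mL IFN-gamma to raise MHC I, then wash well.
- Add brefeldin A after an hour and incubate five more. Stain for viability and surface markers, fix, permeabilize and stain cytokines.
- Collect at least 50,000 CD8 cells where possible, since responses may be below 1%.

Include medium alone, an unrelated B6 tumor such as B16-F10, PMA/ionomycin, and untreated and blank-hydrogel mice. Subtract each mouse's medium background. If your vaccine contains defined antigens, add peptide wells, and if it contains cultured tumor lysate, beware of responses to FBS.

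A precoated mouse IFN-gamma ELISpot kit is better for weak responses or scarce node cells, provided you can get the plates read. Either way, rehearse on two spare mice first.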